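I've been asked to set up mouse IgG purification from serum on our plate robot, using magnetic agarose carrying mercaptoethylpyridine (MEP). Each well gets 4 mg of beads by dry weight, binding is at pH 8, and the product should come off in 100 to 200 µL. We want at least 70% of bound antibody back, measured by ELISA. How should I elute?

Those volumes mean 20 to 40 mg/mL, so there will be plenty of surface and little liquid, with no flow. Under such conditions, whatever lets go can bind again, and an eluent that clears a column may barely unload the solid. If I simply copy the column recipe, 50 mM acetate at pH 4, I could throw out most of the IgG with the beads.

For rabbit antibody on non-porous MEP particles at 20 mg/mL, that recipe can release under 20%, and 0.5 M about 75%, with more contamination. Strength and crowding can outweigh a further drop in pH. Buffering or salt is probably behind the strength effect. My species and support differ, and other labs' findings are inconsistent, so I need to measure this.

The first plate will cross 0.05, 0.1, 0.5 and 1 M acetate, all pH 4, with 100 and 200 µL, mixing for ten minutes. I'll assay feed, unbound, wash and eluate to get the fraction released, and look for albumin by SDS-PAGE. Then I'll program the weakest buffer that reaches 70%.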